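Skimming the fly work, I could easily take eventual labelling of every nucleus as proof that a 37 °C shock works well. The shock switches on a gene that starts DNA replication, but the nuclei start late and raggedly. At 35 °C they start together, probably because they avoid an uneven recovery from blocked transcription.

My reading on cryogenic milling has a similar twist. A magnetically driven impactor can grind dried root more finely at a medium rate than at its fastest, possibly because fast reversals cut the strokes short. Grinding longer doesn't make up for it. In both cases the harder setting works well enough to hide a better one.

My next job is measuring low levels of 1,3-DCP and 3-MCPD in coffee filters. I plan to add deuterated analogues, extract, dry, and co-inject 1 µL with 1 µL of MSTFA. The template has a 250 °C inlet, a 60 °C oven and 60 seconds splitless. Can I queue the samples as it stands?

I have inherited a strong setting without trying a weaker one. Inlet temperature is my shock strength or impact rate, and at 250 °C the MSTFA, boiling near 130 °C, is probably gone before it finishes reacting. I could get respectable calibration lines while losing my faintest samples, since the analogues lose signal in step with the analytes.

So I'll hold the queue. A liner near 100 °C can retain the reagent and give the best response, but other labs' results are mixed and I need my own. I'll inject four replicates at 70, 100, 130 and 250 °C, comparing raw areas, because isotope ratios would conceal the effect. Even at best I expect less than half the area of a vial-derivatized reference. If the weaker analyte needs more, I'll try a programmable inlet, going from 60 to 250 °C at 2 °C/s with 120 seconds splitless.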